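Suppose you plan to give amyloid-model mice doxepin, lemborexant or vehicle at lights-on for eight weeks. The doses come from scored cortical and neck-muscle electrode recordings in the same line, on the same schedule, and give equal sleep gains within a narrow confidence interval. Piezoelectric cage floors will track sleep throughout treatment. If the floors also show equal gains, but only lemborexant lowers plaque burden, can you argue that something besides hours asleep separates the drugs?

**1. When is an apparent sleep match between two drugs unsafe to rely on?**

It is unsafe when it rests on piezo readings alone. These infer sleep from movement and breathing, and can overstate it more under one drug than another. In amyloid-model mice, high-dose doxepin at lights-on produces a larger overestimate than lemborexant does, especially in the dark phase. Equal readings can then conceal unequal sleep.

**2. Does that concern apply to these doses?**

No. Cortical and neck-muscle recordings are EEG/EMG, so the match was established independently of the floors, in the relevant mice and on the relevant schedule. The narrow interval leaves no room for a difference that is substantial relative to the sleep gained. Whatever error the floors make, it played no part in choosing the doses.

**3. What should you do and conclude?**

Run the comparison as planned, with no extra validation group, and cite the electrode recordings as your evidence of matching. If plaque burden differs between the two drug groups, conclude that total sleep duration does not account for the difference.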